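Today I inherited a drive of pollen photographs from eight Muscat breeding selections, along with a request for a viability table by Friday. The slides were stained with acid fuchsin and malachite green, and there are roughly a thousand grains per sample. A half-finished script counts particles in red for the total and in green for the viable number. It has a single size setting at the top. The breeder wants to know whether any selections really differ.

That single setting has two jobs. It must be low to catch shriveled grains in red, but then what else gets through in green? Some grapes have little fuchsin-stained blobs on their viable grains, probably leaked cytoplasm, and red misses those. One counted per ten viable grains would lift 50% to 55% on slide after slide. I could hand the breeder a difference that isn't there.

So I need two settings. I'll look for blobs in all eight selections and measure them alongside grains I've classified myself. Red's floor goes below the smallest aborted grain. Green's goes just below the smallest viable grain in any selection. My aborted grains are safe, since red counts them.

I'll threshold each channel, dilate, fill holes, erode, watershed, and take 100 × green / red from each sample's summed counts.

I can't predict the correction's size, so I'll try both green floors and see on overlays what vanishes. Each selection also gets a manual check. If blobs and viable grains overlap in size, I'll use hand counts.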